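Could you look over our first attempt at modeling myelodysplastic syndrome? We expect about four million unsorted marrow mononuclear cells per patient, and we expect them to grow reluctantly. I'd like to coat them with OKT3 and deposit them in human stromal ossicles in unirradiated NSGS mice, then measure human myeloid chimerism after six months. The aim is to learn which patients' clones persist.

I would change where the needle goes. With poorly engrafting AML in this same host, OKT3 often fails to restrain T cells delivered into ossicles or bone, though it controls them intravenously. About half of samples are affected, and graft-versus-host disease can cut the experiment short. That is known for AML. For myelodysplastic marrow, which also carries T cells, treat the following as a starting point.

1. Give the implants 6–8 weeks to form marrow.
2. Mix four million cells with 4 µg OKT3, wait 15–30 minutes, and leave the antibody in.
3. Inject five mice intravenously with 0.8 million cells each.
4. Weigh them regularly and stain blood for CD3 every 2–4 weeks.
5. At 24 weeks, measure myeloid cells in ossicles and mouse marrow separately, and confirm the patient's mutations.

Even in AML, outcomes vary by laboratory, so use a plentiful, T-cell-rich donor to check CD3 and engraftment by both routes. If your disease turns out to need local placement, try physically removing T cells first. Otherwise, start the precious samples by vein.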